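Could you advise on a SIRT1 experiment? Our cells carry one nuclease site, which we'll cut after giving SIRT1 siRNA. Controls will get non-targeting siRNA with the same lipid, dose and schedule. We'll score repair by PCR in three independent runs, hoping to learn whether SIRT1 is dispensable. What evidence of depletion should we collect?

Transfection stress is the usual worry, but your identically treated controls cover that. I'd think more about treating a diminished pool as an empty one, because a sensitive process can respond to amounts that a general check overlooks. In flies, incompletely repressed RNA interference can damage developing neurons even while emergence rates look reassuring.

A western and raised p53 acetylation could reassure you in the same way. One break probably needs so little SIRT1 that the leftovers can supply it, so you could dismiss a protein that was present during repair.

Collect your evidence at the break, where a strong knockdown may only reduce or postpone recruitment. Run ChIP for SIRT1 and H4K16ac, the mark it removes, on uncut cells and at 0, 4, 16 and 24 hours after induction ends. Subtract IgG and normalise the mark to total histone. Late SIRT1 with declining acetylation suggests residual activity. In that case, write that repair was unchanged at the depletion achieved, if it was, and retest with a knockout or inhibitor.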